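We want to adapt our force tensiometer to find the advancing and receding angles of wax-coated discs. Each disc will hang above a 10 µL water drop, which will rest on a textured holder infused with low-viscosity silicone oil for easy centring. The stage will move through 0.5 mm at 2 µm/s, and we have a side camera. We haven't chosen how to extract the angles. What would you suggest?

Most people would ask about viscous drag on the force reading, but that is negligible at 2 µm/s with these liquids. I would look at the fact that your sample touches a drop which also touches a lubricant. A lubricant can coat a drop and so arrive at a surface that was meant to stay clean. If it wets that surface only partly, it may form a ridge and hold the edge in place.

Your holder would be the source and the wax the recipient. Taking the extreme angles could then overstate the wax's own hysteresis, while searching for plateaus might find none. You could mistake a good coating for a rough or patchy one.

With glycerol–water on methylated glass, transferred oil roughly doubles the angle range and removes both plateaus, probably through such a ridge. Nearly all the sliding occurs at the infused end, so the solid end just changes its angle. Whether wax does this needs checking. First cycle a sessile drop's volume on an oil-free disc, reading the angles while its edge moves. Those are the values to report for the coating. Repeat on a spare disc after oil has reached it, and run a bridge with dyed oil, tracking angle and radius at both ends. Pinning should show as a wider range and a nearly constant radius on the wax. If it does, keep the sessile method, or replace the holder with a dry one that anchors the drop's lower edge.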